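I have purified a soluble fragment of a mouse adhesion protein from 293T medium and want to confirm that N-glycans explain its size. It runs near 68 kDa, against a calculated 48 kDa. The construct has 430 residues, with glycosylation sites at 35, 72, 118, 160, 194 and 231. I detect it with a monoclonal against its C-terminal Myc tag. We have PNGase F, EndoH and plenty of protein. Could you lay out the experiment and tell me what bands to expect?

Run a standard digestion and expect a clear PNGase F band near 48 kDa. Detection can fail when an antibody's epitope spans an occupied site, because PNGase F converts that asparagine to aspartate. Your antibody binds a tag nearly 200 residues from the closest site, so its epitope will be unaltered and you can read the blot normally.

1. Denature one batch of protein according to the enzyme supplier's instructions, and divide it into three equal portions.

2. Give one portion PNGase F, one EndoH and one no enzyme, using the recommended buffers. Include the supplied nonionic detergent in the PNGase F reaction, since SDS inhibits that enzyme. Incubate all three at 37 °C for an hour.

3. Run equal amounts beside a ladder and stain with Coomassie to check digestion and recovery. Add enzyme-only lanes, so that PNGase F near 35 kDa is not mistaken for a fragment of your protein.

4. Run smaller, equal amounts on a second gel, transfer them, and probe with your Myc antibody as usual. Choose an exposure that does not saturate.

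5. Compare the PNGase F lane with the untreated lane. A shift from about 68 to about 48 kDa supports N-glycans as the source of the extra apparent mass. A ladder of intermediate bands suggests incomplete digestion, so repeat with more enzyme or time. A band that stays well above 48 kDa may reflect other modifications or unusual migration.

6. Read the EndoH lane on its own terms. Mostly complex glycans will give little shift, whereas a mixture can produce a smear reaching down toward backbone size.

7. If a lane is unexpectedly empty, check the stained gel for sample loss and the membrane for poor transfer.

You do not need another antibody or peptide-binding tests to answer this question.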